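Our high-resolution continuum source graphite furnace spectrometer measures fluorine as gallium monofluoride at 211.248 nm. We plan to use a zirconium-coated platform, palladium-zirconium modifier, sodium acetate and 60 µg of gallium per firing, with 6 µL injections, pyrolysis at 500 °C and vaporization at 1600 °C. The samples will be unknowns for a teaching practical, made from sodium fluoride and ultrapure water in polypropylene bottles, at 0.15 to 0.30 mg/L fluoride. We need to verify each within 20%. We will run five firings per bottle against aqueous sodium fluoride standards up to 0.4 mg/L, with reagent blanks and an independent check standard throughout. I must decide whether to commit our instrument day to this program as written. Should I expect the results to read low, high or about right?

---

A 6 µL injection of your unknowns contains 0.9 to 1.8 ng of fluorine, and your top standard contains 2.4 ng, or about 0.13 nmol. Your 60 µg of gallium is about 860 nmol, a nearly 7,000-fold excess. Even if only a tenth were available during vaporization, you would have hundreds of gallium atoms per fluorine, so the fraction converted to the monofluoride should stay much the same across your range.

Fluorine could escape as hydrogen fluoride during drying or pyrolysis, but your solutions are unacidified, sodium acetate helps retain it as a salt, and 500 °C is mild with these modifiers. Your standards and unknowns are also the same salt in water. If both lost 30%, the calibration slope and sample signal would fall together, leaving the calculated concentration unchanged. Nor do the unknowns bring appreciable chloride to compete for gallium, or aluminium or calcium to compete for fluorine.

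Contamination could push the results upward. Your tightest tolerance is 20% of 0.15 mg/L, which is 0.03 mg/L, or 180 pg per firing. Ultrapure water and clean polypropylene should contribute far less, while fluorine from the reagents enters every firing and appears in your blanks. Even 2% carryover from the top standard would add only 48 pg, about 5% of the weakest sample, and mainly to its first firing.

That leaves the response itself. This line gives about 1% absorption for something like 10 pg of fluorine, so you have ample signal. Any curvature near the top would show in your standards, which extend beyond the strongest unknown. If individual firings scattered by 10%, the mean of five would be uncertain by about 4.5%, and drift approaching 20% would be obvious in your check standard.

You should expect the results to read about right, and I am confident that the method can meet your 20% requirement on these solutions. Commit the instrument day to the program as written.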